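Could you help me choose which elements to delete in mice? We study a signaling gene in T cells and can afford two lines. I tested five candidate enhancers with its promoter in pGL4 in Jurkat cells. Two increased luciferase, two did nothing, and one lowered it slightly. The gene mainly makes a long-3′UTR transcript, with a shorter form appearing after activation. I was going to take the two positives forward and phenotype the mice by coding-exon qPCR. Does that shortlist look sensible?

A reporter's signal depends on how many transcripts are started and on how many are successfully cleaved and polyadenylated. Your vector's SV40 site makes the second step nearly complete, so you have ranked the elements on transcription. Any of your three rejects could improve cleavage at the gene's proximal site and help produce the short form. Evidence for such enhancers is sparse, but checking costs much less than a mouse line.

First, map the proximal site from annotation or 3′ end sequencing. Suspect weakness if the short form stays under roughly 30% in most cell types.

Next comes the step that could change your shortlist. Call your promoter-only plasmid A and each enhancer version B. Derive C from A, and D from each B, by exchanging the entire SV40 site for about 100 bp around the proximal site. Preserve its upstream and downstream processing elements, but omit the remaining UTR, which would confound the result with stability.

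Transfect everything at equal molarity. From normalized activities, tabulate transcription as B/A, processing as (D/B)/(C/A), and net output as D/C. Watch the element that lowered luciferase, since its small B inflates the processing score even if D equals C.

For promising elements, repeat with linearized DNA and reverse transcribe DNase-treated RNA using random primers. Divide qPCR signal downstream of the site by luciferase signal. Better cleavage should reduce this read-through. Exclude altered decay with actinomycin D and altered initiation with 5′ RACE.

Then delete the finalists in cells, and assay them both resting and activated. Use a northern blot or long-isoform over total mRNA, and carry that assay into the mice. Coding-exon qPCR can look normal despite a lost isoform switch, and protein may also hold steady.

Choose your two lines from those results. Until then, label the rejects as showing no detected transcriptional enhancement, with processing still to be tested.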